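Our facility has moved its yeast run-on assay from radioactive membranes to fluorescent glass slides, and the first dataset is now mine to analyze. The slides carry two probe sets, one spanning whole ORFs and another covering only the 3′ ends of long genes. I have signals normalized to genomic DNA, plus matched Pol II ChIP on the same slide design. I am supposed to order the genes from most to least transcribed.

Changing the scanner leaves the run-on reaction in place, so I still expect long genes to read too low. Matching the probe sets at their boundary would miss the gradual loss within them. Whatever decline exceeds ChIP's, I'll count as artifact.

After z-scoring both log2 datasets over shared genes, I'll smooth each against ORF length with lowess, one probe set at a time. Then I'll sort on run-on z minus the gap, where the gap is the run-on curve minus the ChIP curve. The evidence comes from one membrane platform, so if my slides show no gap, I'll skip this.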